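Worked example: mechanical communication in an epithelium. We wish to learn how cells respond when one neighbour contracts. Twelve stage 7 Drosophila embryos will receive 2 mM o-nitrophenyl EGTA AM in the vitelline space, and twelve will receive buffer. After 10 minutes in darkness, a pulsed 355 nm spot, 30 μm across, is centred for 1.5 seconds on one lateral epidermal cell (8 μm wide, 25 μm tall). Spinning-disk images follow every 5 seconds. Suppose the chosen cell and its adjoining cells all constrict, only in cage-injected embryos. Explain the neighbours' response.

A mechanical interpretation would be that the chosen cell contracts, stretches its neighbours and triggers their contraction, perhaps through stretch-activated channels. That reasoning requires calcium to have been released in the chosen cell alone.

The cage provides no such selectivity. Its AM ester spreads through the vitelline space and loads cells throughout the exposed epithelium, so confinement depends entirely on the light. A 30 μm spot has a radius of 15 μm, whereas the chosen cell extends only 4 μm from the centre and its adjoining cells extend to about 12 μm. The whole first ring and part of the second are therefore illuminated, amounting to roughly fourteen cell areas. The beam may be dimmer towards its edge, but even a Gaussian spot of this width would deliver roughly half its peak intensity or more at the neighbours' centres. That is too small a difference to assume they remain below threshold.

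Ultraviolet damage or the injection itself might also cause constriction, but the buffer embryos experience both and do not respond. This control shows that the response requires the cage, while saying nothing about which cells underwent uncaging. Calcium or a secondary messenger might additionally pass through gap junctions, although no such spread is needed to explain a response in cells already inside the beam.

The neighbours most likely constrict because calcium is uncaged directly within them, activating their own actomyosin. Mechanical communication may exist, but this result does not demonstrate it. The spot should be reduced to about 2–3 μm and focused apically, with a calcium reporter confirming that the immediate rise is confined to one cell, since the beam widens along the 25 μm cell depth. A delayed neighbour response that persists under those conditions, and disappears when the target's contraction or junctional force transmission is blocked, would support mechanical communication.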